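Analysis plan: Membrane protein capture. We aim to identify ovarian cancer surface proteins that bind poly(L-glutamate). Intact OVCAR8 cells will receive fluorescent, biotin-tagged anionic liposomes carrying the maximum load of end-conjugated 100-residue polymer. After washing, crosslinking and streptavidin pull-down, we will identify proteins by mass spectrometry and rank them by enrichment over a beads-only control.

The bait is a dense end-graft, a format that lowers association about tenfold relative to bare liposomes in at least one ovarian cancer line. A short protein list could therefore reflect poor cell contact. The same polymer layered over poly(L-arginine) raises association there about tenfold, making the formats roughly a hundredfold apart. Since other grafts improve uptake, including lipid-anchored hyaluronan in CD44-rich liver cancer cells, each bait will be qualified individually.

Before any proteomics, our cells will receive bare, grafted or layered liposomes at 1 µg/mL lipid for 4 hours. Fluorescence after washing will be corrected for untreated-cell background, particles retained in cell-free wells and particle brightness. We will report each result as a ratio to bare, counting bound and internalised particles together.

Protein enrichment will then be calculated against bare liposomes as well as beads. A protein's absence from a weakly associating bait will not count as evidence that it cannot bind the polymer.

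Layered particles tend to remain at the cell surface, which suits this purpose. Our primary bait will be liposomes coated with poly(L-arginine) and then 100-residue poly(L-glutamate), released for pull-down once they outperform bare ones.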